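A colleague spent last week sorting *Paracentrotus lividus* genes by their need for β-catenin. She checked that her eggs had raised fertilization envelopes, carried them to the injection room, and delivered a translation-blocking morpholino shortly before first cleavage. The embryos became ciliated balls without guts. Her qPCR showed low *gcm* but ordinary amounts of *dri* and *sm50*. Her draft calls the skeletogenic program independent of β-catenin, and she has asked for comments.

The low *gcm* shows that her morpholino worked, but the conclusion does not follow. Fertilization sets off a burst of β-catenin synthesis, which was under way while she carried the dish. A morpholino cannot remove that protein. In this species, roughly 20 minutes of production is enough to bring skeletogenic transcripts near control levels. Endoderm needs hours of production, so her embryos could lose their guts while keeping the early skeletogenic input.

She should repeat the experiment with one female's eggs, injecting some before fertilization, injecting others on her original schedule, and leaving the rest as controls. She should then measure the same genes at about 10 and 15 hours. Skeletogenic expression should disappear only in the group injected as eggs, meaning that these genes require β-catenin but need it made only briefly.

I would also stain for *tbr* by in situ hybridization, since qPCR can miss patchy cells that fail to ingress. The 20-minute estimate rests on limited photorelease evidence, so her sibling comparison will check that injection behaves similarly.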